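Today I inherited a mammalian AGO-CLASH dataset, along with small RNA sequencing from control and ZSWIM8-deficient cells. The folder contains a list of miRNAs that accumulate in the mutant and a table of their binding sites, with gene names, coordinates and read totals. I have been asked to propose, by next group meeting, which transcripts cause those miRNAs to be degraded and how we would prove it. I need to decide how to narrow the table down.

The table has read totals but nothing about how each miRNA's 3′ end pairs. That is the information I need, since extensive 3′ pairing is what usually shifts AGO into the conformation that leads to degradation. A large total could just mean a plentiful transcript or an easy ligation. I will take the reads as evidence of binding and set no high cutoff.

The peaks may clip the relevant sequence, so I will pad them about 10 nucleotides upstream before predicting duplexes. Sites in either UTR or in noncoding RNAs can stay, even if the RNA is mainly nuclear. Each must have a flawless 6mer, 7mer-A1, 7mer-m8 or 8mer seed match, followed by at most seven successive mismatches. It must also form six or more successive pairs within the miRNA's last 13 bases. Ordinary targets often have conserved seed matches too, so I need positive vertebrate phyloP over the 3′-pairing segment as well as the seed match.

My sorting column will be the RNAhybrid minimum free energy for the miRNA's 3′ region only, with the most negative at the top.

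Can I trust that here? Findings from other labs are inconsistent, so I should look up where the known triggers fall. A poor rank would warn me, although a good one proves less because the criteria were modeled on them.

I will propose about three candidates per miRNA, in cells that express them and show ZSWIM8-dependent turnover. A CRISPRi hit will mean that two guides lift the miRNA without lifting its passenger. Proof requires deleting the native site and measuring the miRNA with and without ZSWIM8. Any remaining gap would send me toward a second trigger and double deletions.

I should warn everyone that the yield will be low. If we find nothing, I will examine redundancy, knockdown depth and tissue differences, then ease the filters, which exclude unconserved and weakly 3′-paired triggers.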